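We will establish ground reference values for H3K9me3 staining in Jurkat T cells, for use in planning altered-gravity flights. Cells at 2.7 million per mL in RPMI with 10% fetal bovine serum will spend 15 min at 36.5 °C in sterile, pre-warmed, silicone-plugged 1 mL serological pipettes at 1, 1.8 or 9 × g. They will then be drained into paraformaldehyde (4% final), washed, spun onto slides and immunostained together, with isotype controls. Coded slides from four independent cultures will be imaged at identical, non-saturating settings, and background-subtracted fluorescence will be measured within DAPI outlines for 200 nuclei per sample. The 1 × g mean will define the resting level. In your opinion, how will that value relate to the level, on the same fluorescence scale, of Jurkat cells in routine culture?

For a pipette sample to represent routine culture, the cells must tolerate transfer and confinement without changing the mark. Adherent cells would have to detach and round up, altering their nuclear mechanics. Jurkat cells already grow in suspension and are routinely pipetted, and we are keeping them warm in their usual medium.

Could sealing them still shift H3K9me3? Hypoxia can raise it by slowing oxygen-dependent demethylases, so let's do a rough budget. One millilitre holds about 200 nmol of oxygen. At around 1 nmol per million cells per minute, we use about 40 nmol in 15 minutes, leaving most of it. Settling along a horizontal pipette gives at most about a monolayer, and a fraction of a millimolar of new lactate will barely move the pH. Bulk H3K9me3 also generally turns over across hours, so a large change this quickly would need a much stronger stimulus than gentle loading is likely to provide.

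We should also consider that nuclear intensity measurements rely on consistent geometry, which flat, attached cells provide naturally. Our round cells flatten when spun onto slides, and that affects brightness per pixel. However, we fix them first, and flask cells prepared the same way should flatten similarly.

We should therefore expect the 1 × g mean to be close to the routine-culture level, within ordinary culture and staining variation, making it a reasonable resting reference. Since fluorescence units belong to each staining run, we should carry the results into flight planning as ratios to the accompanying 1 × g control.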